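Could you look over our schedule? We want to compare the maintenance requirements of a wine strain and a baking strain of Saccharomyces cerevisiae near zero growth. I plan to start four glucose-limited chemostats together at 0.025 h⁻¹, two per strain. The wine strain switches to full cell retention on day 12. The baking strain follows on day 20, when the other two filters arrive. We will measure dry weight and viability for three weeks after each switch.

Start the baking strain eight days later, so that both strains spend 12 days in chemostat mode. Volume changes equal dilution rate times hours, so your schedule gives one strain 7.2 and the other 12. Both pass the usual five, but that rule describes medium washout. Extra time at slow growth can change how cells adapt to scarcer glucose, even over a few generations, and you would read that as a strain difference.

Confirm steady state and switch every vessel at about seven volume changes. Then fit each biomass curve, accounting for dead cells, with qS = μ/YXS + mS. Here qS is glucose uptake per viable biomass, μ is growth rate, YXS is maximum biomass yield and mS is maintenance. Report any delayed vessel separately.

In recombinant Komagataella phaffii, about an extra week can nearly double maintenance and reduce viability. The evidence is narrow, so matching is a precaution for your yeasts, and you should not assume the same factor. To learn how much delay they tolerate, run one strain in replicate at both durations.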